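The Y512A mutant of the CLC-0 chloride channel is meant to let researchers watch its fast gate without interference from its slow one. However, the slow gate keeps closing, and these interruptions make the fast gate seem less often open than it is.

Similarly, changing one supposedly essential splice-site base should darken a fluorescent reporter. With ideal neighbouring sequence, many cells still glow, probably because those neighbours sustain recognition and plentiful plasmid magnifies the output. Both small changes leave consequential activity behind.

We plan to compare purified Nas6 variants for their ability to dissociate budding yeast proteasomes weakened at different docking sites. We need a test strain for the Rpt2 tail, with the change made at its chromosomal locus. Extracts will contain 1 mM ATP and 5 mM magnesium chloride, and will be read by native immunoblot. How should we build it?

Again a mutation must remove a function, and the smallest one may leave it working.

| System | Small change | What persists |
|---|---|---|
| Channel | One substitution | Slow closures |
| Reporter | One base | Fluorescence |
| Rpt2 tail | Last residue deleted | Resistance to Nas6, possibly through remaining contacts |

With that allele, even fully active Nas6 would score as inactive.

Although dropping one residue suffices for Rpt3 or Rpt5, remove Rpt2's complete three-residue docking motif, which still yields enough 26S. Expect a weaker response than with those other tails. Before comparing variants, titrate normal Nas6 at 0, 0.1 and 1 µM, rising to 10 µM if necessary, and choose a dose that clearly releases regulatory particle.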